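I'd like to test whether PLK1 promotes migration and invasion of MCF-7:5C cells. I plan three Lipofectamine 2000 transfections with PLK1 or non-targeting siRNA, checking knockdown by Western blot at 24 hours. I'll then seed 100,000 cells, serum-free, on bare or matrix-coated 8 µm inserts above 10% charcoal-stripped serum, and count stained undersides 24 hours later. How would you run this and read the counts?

A transwell count reflects both how well cells move and how many are alive and able to move. PLK1 is needed to build a bipolar spindle and finish mitosis, so depleted cells round up, arrest and often die by apoptosis, typically over 24 to 72 hours.

That makes me wonder whether you would be counting survival. It wouldn't matter much if few cells reached mitosis during the assay, but your inserts cover hours 24 to 48 after transfection. With a doubling time of roughly one to two days, a large share will get there, and going serum-free at seeding won't reliably stop cells already in cycle. The non-targeting control shares the Lipofectamine toxicity, but not this arrest. So I expect fewer cells on both kinds of insert, even if PLK1 has no direct role in movement.

I'd seed equal numbers of viable cells and plate the same suspensions in parallel wells with matching media. At seeding and harvest, measure viable cell number, annexin V and phospho-histone H3, including the floating cells. Use two independent siRNAs, and blot at 48 hours too. Treat each transfection as one replicate, averaging its inserts.

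Normalising to viable cells helps, but only partly, because a living cell stuck in mitosis doesn't crawl either. The cleaner test is to hold both groups out of mitosis, for example with thymidine started before PLK1 falls, and confirm that viability and mitotic index match. Alternatively, track living interphase cells by time-lapse imaging.

If crossing still drops under those matched conditions, you have evidence that PLK1 promotes migration. For a separate effect on invasion, the coated-to-bare ratio should fall too. If the difference disappears, arrest and death are the likely explanation. As currently planned, lower counts couldn't tell you which is true.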